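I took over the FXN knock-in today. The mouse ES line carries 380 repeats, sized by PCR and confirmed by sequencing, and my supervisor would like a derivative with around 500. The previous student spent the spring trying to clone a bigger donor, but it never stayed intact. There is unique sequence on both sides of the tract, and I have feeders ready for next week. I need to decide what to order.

My instinct is D10A, to protect the flanks. But its success at C9orf72 hasn't carried over to the triplet repeats tried, FXN included. I'll order wild-type Cas9 protein and one guide cutting about 15 bp outside the tract, then electroporate the complex without a donor. The double-strand break should leave most tracts alone and add roughly 100 to 250 repeats in about 3% of clones, so I'll size 250 colonies. That rate is loosely established and other labs report mixed outcomes, so I'll check my first plate against untreated subclones.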